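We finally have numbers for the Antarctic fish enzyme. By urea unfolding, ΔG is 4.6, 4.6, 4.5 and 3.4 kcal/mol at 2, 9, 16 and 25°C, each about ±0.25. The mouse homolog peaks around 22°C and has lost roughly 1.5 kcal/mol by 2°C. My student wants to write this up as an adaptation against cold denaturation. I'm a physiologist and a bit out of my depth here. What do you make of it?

The shift toward the cold looks real, but calling it an adaptation against cold denaturation goes beyond the data. Between 16 and 2°C, the fish enzyme's stability is unchanged within about 0.35 kcal/mol, whereas the mouse enzyme apparently loses over 1. The fish maximum is probably near 7°C, though poorly located because you have no clear downturn on the cold side.

I'd raise three points with your student:

- Cold denaturation may threaten neither enzyme. Even 3 kcal/mol keeps over 99% of molecules folded, so check the mouse enzyme's absolute ΔG at 2°C.
- The shift could be a by-product of selection for catalysis in the cold, or of relaxed selection for heat tolerance.
- Two distant species cannot separate habitat from ancestry. That takes temperate fish relatives, ideally several.

You could write now that the enzyme's apparent stability maximum lies at a lower temperature than the mouse homolog's, with cold adaptation as a hypothesis. Before submitting, confirm that unfolding and refolding curves agree at 2°C, since slow equilibration could inflate that value, and that both proteins were measured in the same buffer with pH set at each temperature. Your numbers fit an ordinary broad peak, but ΔG can occasionally look flat in the cold because the analysis wrongly assumes only folded and unfolded states. Have your student check that circular dichroism and fluorescence give matching curves at 2°C.

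For the stronger claim, I'd start with one temperate relative and compare stability, kcat and Km across the same temperatures.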